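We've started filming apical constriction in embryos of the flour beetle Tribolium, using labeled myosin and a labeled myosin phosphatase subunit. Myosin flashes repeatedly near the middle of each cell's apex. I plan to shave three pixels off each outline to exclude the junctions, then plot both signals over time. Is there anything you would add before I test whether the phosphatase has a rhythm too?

Add a much smaller region. Your shaved mask still covers most of the apex, so protein moving inward would produce offsetting gains and losses. Phosphatase redistributes like this basally in fly follicle cells, though beetles may differ.

From time-averaged myosin only, choose a square lying inside the central patch's half-maximum contour, and anchor it to the cell. Plot both bleach-corrected signals there alongside their whole-apex means. Phosphatase cycling locally under a steady total suggests redistribution, whereas cycling in both suggests recruitment. Check both before calling it arrhythmic.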